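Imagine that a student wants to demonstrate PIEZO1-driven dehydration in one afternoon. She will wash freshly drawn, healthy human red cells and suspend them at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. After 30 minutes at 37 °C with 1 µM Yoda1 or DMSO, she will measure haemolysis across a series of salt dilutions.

1. What is the customary sampling time, and when does it fail?

People usually read fragility after about half an hour. That misses dehydration in cells precultured and treated in RPMI/Albumax, where 1 µM Yoda1 takes roughly 6 hours to move the curve even though calcium and shape respond within minutes. Such cultures call for 6- and 24-hour samples with matching vehicle controls.

2. Does that difficulty affect her experiment?

It does not. Her cells are fresh and will be treated in saline with 2 mM calcium, and under those conditions this dose dehydrates them within 30 minutes. Her DMSO tube supplies the comparison she needs, so later harvests are unnecessary.

3. How should she carry out and interpret the measurement?

She should plot percentage haemolysis against tonicity for both tubes. Cells that have lost potassium and water tolerate more dilute solutions before bursting, so the Yoda1 curve should lie at lower tonicity. She should keep the 30-minute incubation and read that displacement as dehydration.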